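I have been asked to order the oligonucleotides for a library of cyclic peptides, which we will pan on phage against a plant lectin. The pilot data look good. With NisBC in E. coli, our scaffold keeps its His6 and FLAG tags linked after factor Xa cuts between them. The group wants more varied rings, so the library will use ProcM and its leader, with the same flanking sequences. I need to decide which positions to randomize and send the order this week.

A rushed order could buy us a library of linear peptides that we believe are cyclic. The pilot only shows that NisBC accepts this scaffold. ProcM will meet both tags as part of its substrate, and the acidic, highly charged FLAG can prevent ring formation even with the right leader. Since every member would carry it, tolerance of varied cores gives me no assurance.

Before ordering, I will build the ProcM scaffold with the more neutral HA in place of FLAG and run both versions. I will capture by His6, detect the other tag, and calculate resistance as 100 times digested signal over mock-digested signal. Cultures without ProcM and alanine replacements of each ring residue will define background. I also want some resistance to survive a serine-to-threonine change, which discourages spontaneous closure.

The preference for HA has little evidence behind it, and charge is only the suspected cause, so my own comparison will decide. I will then retest the better scaffold, linked to the C-terminus of pIII. Once that fusion cyclizes, I can choose positions to randomize.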